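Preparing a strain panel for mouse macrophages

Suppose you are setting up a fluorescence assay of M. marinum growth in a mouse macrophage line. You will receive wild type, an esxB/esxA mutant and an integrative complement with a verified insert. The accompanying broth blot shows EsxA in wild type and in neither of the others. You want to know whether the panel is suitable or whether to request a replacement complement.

1. Confirm the complement's genotype and broth growth, and keep it. In Dictyostelium, strains of this kind can regain about wild-type growth with no detectable EsxA, so the blot alone is a poor reason for replacement.
2. Run a pilot in your own macrophages. Rescue at very low expression has been reported in mammalian cells too, but the evidence is too limited to assume it for your line and construct.
3. Include all three strains at similar starting loads, washing off and suppressing extracellular bacteria. Their fluorescence would otherwise count as intracellular growth.
4. Compare fold changes over independent infections. Wild type and the mutant must separate clearly for the complement's position to mean anything.
5. Log EsxA detection apart from growth, because rescue does not show that expression or secretion is normal.
6. Decide from the pilot. If growth falls short, check the construct and the lipid PDIM, the latter by thin-layer chromatography, and request another clone if both pass. If the complement consistently exceeds the mutant and nears wild type, use the panel for growth in that cell line.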